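Can washing a sample change which competitor wins? On seedling roots it can. Clumping bacteria build thick layers that shear off during rinsing, so counts from washed roots underrate them against dispersed strains. Any handling that retains one type more readily than another can rewrite their apparent proportions.

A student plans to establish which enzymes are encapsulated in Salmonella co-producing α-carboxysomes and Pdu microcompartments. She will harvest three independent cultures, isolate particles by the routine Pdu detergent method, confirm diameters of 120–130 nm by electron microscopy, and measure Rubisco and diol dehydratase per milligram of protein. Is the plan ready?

She too has two types passing through one treatment, with no assurance of equal retention. Her preparation is the washed root, and the Rubisco-bearing particles are the growth that never gets counted. She would see convincing particles and wrongly list dehydratase as the only cargo.

Gentler handling helps with roots, but here the reason for the selectivity is unknown. These compartments need not co-purify, even though they match in size and exchange shell proteins: in Salmonella, each routine method recovers its own enzyme activity and none detectable from its neighbour. She should divide every culture before lysis, add the standard carboxysome purification alongside the Pdu one, modify neither, and test both preparations for both enzymes.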